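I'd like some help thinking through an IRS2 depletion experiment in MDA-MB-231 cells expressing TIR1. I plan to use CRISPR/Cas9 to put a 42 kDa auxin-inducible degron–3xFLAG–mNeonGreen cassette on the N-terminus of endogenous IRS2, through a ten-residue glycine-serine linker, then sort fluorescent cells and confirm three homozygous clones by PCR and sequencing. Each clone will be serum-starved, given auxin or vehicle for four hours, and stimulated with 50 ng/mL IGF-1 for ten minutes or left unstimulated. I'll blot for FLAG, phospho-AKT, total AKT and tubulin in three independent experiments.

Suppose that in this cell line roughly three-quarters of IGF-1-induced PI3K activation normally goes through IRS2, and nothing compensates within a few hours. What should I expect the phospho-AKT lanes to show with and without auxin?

Expect a strong IGF-1-induced phospho-AKT band with vehicle and a much weaker, but still visible, band with auxin. Both unstimulated lanes should be faint. FLAG should largely disappear with auxin, while total AKT and tubulin stay level.

If depletion is nearly complete, about a quarter of the induced PI3K activation remains, through routes such as IRS1. With 90% depletion, it would be roughly a third. Phospho-AKT need not follow proportionally, because the pathway amplifies and can saturate at 50 ng/mL IGF-1, so the band may fall somewhat less than that.

The tag deserves a moment's thought, since the PH and PTB domains that bring IRS2 to the receptor lie towards the N-terminus. To abolish the auxin effect, it would have to disable IRS2 before any auxin was added. However, it sits on a flexible linker outside those domains, and the tyrosines that recruit PI3K are hundreds of residues away in a long disordered region. Serious obstruction is therefore unlikely, and mild impairment would narrow the difference without reversing it. Your own blot also addresses this, because phospho-AKT can only fall with removal of the tagged protein if that protein was contributing.

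Normalise phospho-AKT to total AKT, subtract the matching unstimulated value, and compare auxin with vehicle within each clone. You should see a substantial reduction in all three, roughly to between a quarter and a half of the vehicle response.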